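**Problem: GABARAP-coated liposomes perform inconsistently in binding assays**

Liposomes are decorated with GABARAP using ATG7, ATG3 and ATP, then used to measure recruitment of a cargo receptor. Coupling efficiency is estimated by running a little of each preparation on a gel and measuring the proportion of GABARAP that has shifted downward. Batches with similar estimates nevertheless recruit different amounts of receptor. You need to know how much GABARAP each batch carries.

**Possible cause:** Some of the shifted protein may have no lipid attached. ATG7 first AMPylates its substrate, and with LC3B this soluble intermediate can have the same mobility as the conjugate. A poorly coupled batch could thus pass inspection. The extent of this for GABARAP is uncertain, so measure it in your own preparations.

**Solution:** Count only shifted protein that comes down with the membranes.

1. Spin aggregates out of the protein stocks and prepare a new batch, with controls missing ATG3, liposomes or ATP. Do not rely on the ATP control alone, since it blocks intermediate and product together. Without ATG3, activation continues but coupling cannot occur.
2. Take an aliquot of each, free of detergent and sample buffer, and centrifuge at approximately 180,000 × g for 30 minutes.
3. Transfer the entire supernatant without delay. Leftover liquid carries intermediate into the pellet lane.
4. Dilute both fractions to one final volume in sample buffer and run equal volumes next to each other.
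5. Stain with Coomassie and record background-corrected intensities in the linear range.
6. Compute **% coupled = 100 × shifted pellet band / (both pellet bands + both supernatant bands)**.

**Interpretation:** True conjugate disappears from the pellet in all three controls. Protein in the ATG3-free and liposome-free pellets represents background, such as adsorption to the tube. A shifted soluble band indicates AMPylation if it survives omission of ATG3 or liposomes but requires ATP and ATG7. Its fraction of total GABARAP estimates how far the old method overstated coupling. Avoid applying that figure to other batches, because efficient coupling may deplete the intermediate.

**If coupling now seems too low:** Include a fluorescent lipid and check that each formulation actually sediments. Lengthen the run or switch to flotation if much remains suspended. If recovery is good and the shifted soluble band is always negligible, your original estimates stand and the inconsistency lies elsewhere.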